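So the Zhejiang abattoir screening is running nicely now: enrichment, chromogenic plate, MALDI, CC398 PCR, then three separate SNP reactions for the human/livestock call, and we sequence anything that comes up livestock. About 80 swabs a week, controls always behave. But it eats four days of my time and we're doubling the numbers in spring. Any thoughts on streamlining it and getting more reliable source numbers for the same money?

I'd drop the SNP reactions and sequence CC398 regardless of call. They recognise the European and North American livestock clade, but China has its own animal-adapted clade that types as human. You're probably undercounting livestock isolates, even with perfect controls, and never sequencing the missed ones. Check how many by sequencing 20 or so stored human calls.

1. Run one multiplex qPCR for CC398, scn, tet(M) and tet(L), using boiled colonies. If redesign is awkward, use separate reactions on prealiquoted plates.
2. Treat tet(L) without scn as suggesting the regional clade, and tet(M) without scn the classic one, though these mobile genes are only supporting evidence.
3. Validate on 50 to 100 sequenced isolates, including human calls, before switching.
4. Freeze isolates and batch the PCR fortnightly, reserving MALDI for PCR negatives.
5. Spend the same sequencing budget on all ambiguous isolates plus a random fraction of each profile, weighting your estimates by those fractions.

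If CC398 positives are few, price up sequencing them all, which would save the most bench time. If your plates select for MRSA, they'll miss much of the regional clade, which is mostly methicillin susceptible.

Report lineage rather than source (classic livestock, regional livestock, human or unresolved), using a core genome tree with international references and Chinese pig and human genomes. Record farm and slaughter batch too, and spend the extra spring swabs on more farms, since animals from one batch tend to share strains.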